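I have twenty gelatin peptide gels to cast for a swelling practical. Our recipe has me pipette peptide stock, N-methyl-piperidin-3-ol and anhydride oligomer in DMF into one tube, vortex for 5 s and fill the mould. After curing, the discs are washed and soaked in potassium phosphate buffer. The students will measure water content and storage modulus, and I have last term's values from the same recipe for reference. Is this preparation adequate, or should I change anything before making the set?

Go ahead with the recipe as written, combining the three stocks and vortexing briefly. A separate mixing stage is needed when concentrated K₂HPO₄ serves as the base. That salt produces a precipitate on meeting the peptide, and unless it clears before the oligomer arrives, the gel sets unevenly and is weaker. Your base is N-methyl-piperidin-3-ol, which does not cause this precipitation. The only phosphate in your procedure reaches the discs after they have cured, so it cannot disturb the casting.

Lay out the moulds beforehand and prepare one tube at a time, because the reaction starts as soon as the ingredients meet and gelation takes only minutes. Give each tube its 5 s vortex and transfer the contents straight away. Use the same curing time, washes and soaking time for all twenty.

When the students calculate water content, have them correct the dry mass for retained buffer salts. Measuring one disc against last term's values is a reasonable routine check on your stocks before the class.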